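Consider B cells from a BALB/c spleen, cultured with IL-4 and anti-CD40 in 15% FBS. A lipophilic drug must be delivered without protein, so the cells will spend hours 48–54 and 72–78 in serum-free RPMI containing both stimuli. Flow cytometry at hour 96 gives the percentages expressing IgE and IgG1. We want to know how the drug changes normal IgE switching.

Let C be the drug-free IgE percentage in continuous serum, whose glucocorticoids promote switching. Withdrawal costs an amount L, leaving U = C − L. Ordinary vehicle wells therefore measure U, and nearly unchanged IgG1 conceals the loss.

Adding steroid during both intervals returns a fraction R of that loss, giving S = U + RL. Substitution yields R = (S − U) / (C − U).

Measure all three with matched washes and solvent. Titrate protein-free dexamethasone, starting at 100 ng/mL, until R approaches one; larger values mean overshoot. Then compare drug with vehicle at that dose.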